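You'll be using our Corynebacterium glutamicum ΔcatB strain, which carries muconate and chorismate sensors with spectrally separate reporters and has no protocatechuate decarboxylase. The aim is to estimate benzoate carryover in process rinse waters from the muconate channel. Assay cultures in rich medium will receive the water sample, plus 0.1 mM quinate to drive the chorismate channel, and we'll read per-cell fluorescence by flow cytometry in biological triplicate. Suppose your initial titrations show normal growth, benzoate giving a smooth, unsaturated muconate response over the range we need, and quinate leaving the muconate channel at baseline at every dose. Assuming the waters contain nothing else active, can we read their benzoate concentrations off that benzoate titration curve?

Benzoate is oxidised through catechol to muconate, which accumulates because CatB is missing. The smooth, unsaturated titration therefore makes sense, and it can be inverted to give concentrations provided that standards and samples respond alike.

The first possible complication is that quinate makes muconate too. Quinate is degraded through protocatechuate, but without the decarboxylase that route does not reach catechol. The flat muconate channel in the quinate titration confirms this and also excludes appreciable spillover from the chorismate reporter. Toxicity is unlikely given normal growth, per-cell measurement removes the direct effect of cell number, and other active compounds in the waters are excluded by assumption.

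What remains is whether quinate changes the response to benzoate. As described, each compound was titrated separately, whereas a contaminated sample's culture will contain both. With no benzoate there is no muconate signal to modify, so the quinate titration would stay flat even if quinate halved or doubled the sensor's gain.

There are plausible routes to such an effect. The two substrates feed converging branches of the β-ketoadipate pathway, and cross-regulation of aromatic uptake and catabolism is common in bacteria. Quinate also deliberately switches on a second reporter, which draws on the same expression machinery as the first. A dose of 0.1 mM adds little carbon to rich medium, but it is enough to drive a sensor, so it cannot be assumed inert as a regulatory signal. The size and direction of any interaction are unknown, and triplicates would simply reproduce the bias.

Reading the waters off the benzoate-only curve thus risks a systematic error that the existing controls cannot reveal. The benzoate standards should instead be run with 0.1 mM quinate, under the same conditions as the samples, and concentrations read from that curve.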